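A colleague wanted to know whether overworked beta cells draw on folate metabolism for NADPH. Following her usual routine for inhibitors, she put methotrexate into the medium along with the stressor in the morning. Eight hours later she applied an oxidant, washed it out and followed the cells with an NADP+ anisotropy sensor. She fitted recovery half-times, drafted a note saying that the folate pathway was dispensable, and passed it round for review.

This design cannot support that conclusion. Prolonged methotrexate may inhibit NAD kinase, preventing stressed cells from making the extra NADP+ that folate cycling would reduce. She should repeat the full eight-hour stress, adding methotrexate or vehicle for the final hour only. She should then compare plateaus, calculated as final anisotropy minus baseline, without forcing fits back to baseline. Late inhibition is expected to leave recovery incomplete while barely changing its half-time. The kinase explanation remains an inference until NADP pools are measured.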